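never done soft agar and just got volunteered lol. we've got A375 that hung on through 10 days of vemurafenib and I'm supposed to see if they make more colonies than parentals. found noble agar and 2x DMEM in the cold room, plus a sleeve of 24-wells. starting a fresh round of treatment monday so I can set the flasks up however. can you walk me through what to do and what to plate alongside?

On Monday, start vemurafenib at your previous dose alongside DMSO flasks, refreshing every three days and splitting controls to stay subconfluent. Keep both in 10% FBS. If your dosing protocol needs reduced serum, match it in the DMSO flasks and also plate parentals kept in 10%, since days in low serum can suppress agar growth in some lines and exaggerate the survivors' advantage. Seed extra drug flasks, since survivors will be scarce. Practice with parentals while you wait.

Autoclave 1.2% and 0.7% Noble agar in water, then hold at 42°C. Supplement the 2x DMEM to 20% FBS, check it has bicarbonate and glutamine, and warm to 37°C. Mix it equally with 1.2% agar and set 0.5 mL per well.

Wash, trypsinize, strain and count live cells. Mix equal parts medium and 0.7% agar, add cells once it's below 40°C, and immediately plate 0.3 mL per well. Hot agar kills cells, so work in small batches. Let it set for 30 minutes at room temperature, add 0.3 mL normal medium, and refresh twice weekly.

Plate both populations at 1,000 and 2,500 cells per well in triplicate, with and without vemurafenib, since survivors may behave differently off drug. Include cell-free wells and 200 cells per six-well on plastic for general clonogenicity. If you can, also test survivors after a week off drug to check reversibility.

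Fill outer wells with PBS and check for clumps on day 1. After two to three weeks, stain with 0.005% crystal violet and count colonies over 50 µm, blinded. Aim for three independent treatment rounds.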